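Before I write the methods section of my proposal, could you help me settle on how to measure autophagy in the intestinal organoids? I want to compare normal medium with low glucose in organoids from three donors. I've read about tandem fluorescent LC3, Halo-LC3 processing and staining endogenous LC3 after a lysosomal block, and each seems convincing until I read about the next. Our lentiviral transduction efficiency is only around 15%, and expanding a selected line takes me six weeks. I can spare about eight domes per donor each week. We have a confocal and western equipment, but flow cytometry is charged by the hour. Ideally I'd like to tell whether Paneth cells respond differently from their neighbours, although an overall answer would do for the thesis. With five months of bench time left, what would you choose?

I'd stain endogenous LC3 with and without a lysosomal block. It avoids six weeks of selection and can resolve Paneth cells.

- Use two domes per donor for each medium, with or without bafilomycin (start at 100 nM for the final two hours). That uses your eight.
- Co-stain LC3B, lysozyme and E-cadherin, including a no-primary control because Paneth granules can mislead.
- Calculate flux as blocked minus unblocked puncta per cell, over three independent runs per donor, reporting donors separately.

Check first that the block works and that you have Paneth cells, which are often scarce in human expansion medium. If staining disappoints, pool domes for LC3-II westerns to get the overall answer. Halo-LC3 would be my choice for a longer project needing precise bulk flux.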